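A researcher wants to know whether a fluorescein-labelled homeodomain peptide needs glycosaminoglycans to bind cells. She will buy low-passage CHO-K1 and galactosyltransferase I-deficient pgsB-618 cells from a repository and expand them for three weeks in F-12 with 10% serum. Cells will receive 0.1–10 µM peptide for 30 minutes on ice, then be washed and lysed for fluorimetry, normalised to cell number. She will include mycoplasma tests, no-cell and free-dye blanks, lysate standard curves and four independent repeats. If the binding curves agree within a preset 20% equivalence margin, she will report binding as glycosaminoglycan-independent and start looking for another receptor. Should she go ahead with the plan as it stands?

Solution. Her conclusion would rest on two curves being alike, so the task is to work out whether they could coincide even if the peptide does use glycosaminoglycans.

Cationic peptides stick to plastic, and a large shared background would flatten any difference, but the no-cell blanks will expose that. Free fluorescein and quenching in the lysate are likewise covered by the dye blanks and standard curves. Uptake could obscure surface binding, although ice largely stops endocytosis. Weak association with lipids might dominate at 10 µM, but the hundredfold concentration range should reveal a glycosaminoglycan contribution at the lower end.

That leaves the assumption that the mutant cells in her flasks lack the chains. Galactosyltransferase I builds the linker shared by heparan and chondroitin sulfate, so the choice of defect is sensible. However, pgsB-618 came from chemical mutagenesis, and deficient enzyme activity need not mean absent product. Residual synthesis could leave enough highly charged chains to bind considerable peptide, while reversion or a mix-up during three weeks alongside the parent could erase the difference altogether. Repository sourcing and low passage reduce some of these risks without measuring the surface. Both lines are CHO, so appearance would give little warning, and neither mycoplasma testing nor four repeats from the same stock would detect the problem. The equivalence margin would only make the mistaken conclusion look rigorous.

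The cells may well be as deficient as advertised, but nothing in the plan shows it, and matching curves are exactly the outcome that should raise the doubt for a basic peptide. A few days of checking is small beside months spent hunting a receptor.

She should go ahead with one addition: compare surface heparan and chondroitin sulfate on both expanded stocks by antibody flow cytometry, using lyase-treated cells to define background. She should report independence only if the parent stains clearly and the mutant sits near that background. I am confident this check is worth its cost.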